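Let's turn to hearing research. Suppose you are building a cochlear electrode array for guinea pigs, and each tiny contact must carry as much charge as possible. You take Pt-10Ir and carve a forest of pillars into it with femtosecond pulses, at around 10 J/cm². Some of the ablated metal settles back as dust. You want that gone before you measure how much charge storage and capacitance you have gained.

You will be tempted to sonicate. Yet sixty seconds in ethanol can tear away 5–10 µm pieces of the pillars themselves. Your forest still looks fine, but charge storage and capacitance have dropped. Reach for a CO₂-snow jet, angled about 30° to the stage. You get similar stability and keep more performance, although pieces up to 2–4 µm still go. Photograph the same pillars before and after, and spray just enough to clear the dust. Then check that they survive cycling in saline. The evidence is narrow, and survival inside an ear remains untested.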